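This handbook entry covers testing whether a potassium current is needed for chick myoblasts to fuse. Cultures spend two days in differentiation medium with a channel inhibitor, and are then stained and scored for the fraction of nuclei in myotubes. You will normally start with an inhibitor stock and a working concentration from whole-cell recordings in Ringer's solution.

1. Dilute the inhibitor to concentrations spanning the working dose to several tens of times more. Medium can sharply weaken a blocker within minutes, even without serum, so the Ringer's dose may leave the current running.
2. Prepare each in fresh Ringer's, in differentiation medium incubated for 15 minutes, and in medium kept on myoblasts for two days. This separates rapid loss from gradual degradation or depletion.
3. Test the solutions under voltage clamp, including drug-free medium, since medium itself may alter the current. Calculate percentage block as 100 × (1 − treated current / untreated current).
4. Score fusion across doses reaching one that blocks strongly after two days, and check that fusion follows block. No general correction factor is established, and a dose that stays effective needs no increase.
5. When raising doses, count cells, try a second inhibitor, and test fusing cells that lack the target but have its relatives. High concentrations can act elsewhere.
6. Record normal fusion as inconclusive unless step 3 confirmed strong block, because underdosing gives the same picture as an irrelevant current.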